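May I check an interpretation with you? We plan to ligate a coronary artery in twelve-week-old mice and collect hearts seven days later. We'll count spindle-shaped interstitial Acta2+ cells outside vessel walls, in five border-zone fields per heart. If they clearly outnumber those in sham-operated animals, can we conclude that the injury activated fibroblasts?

You'd be naming cells from one protein, so it matters where that convention was established. Taken into a different species or tissue, a marker may pick up populations that its validation never covered. Resected adult zebrafish hearts are a case in point. Their fibroblasts induce postnb and fn1a/b without detectably inducing acta2, and the surplus Acta2+ cells under broad metalloproteinase inhibition lack a col1a2 fibroblast reporter. There, even "myofibroblast-like" claims too much.

Yours, though, are injured adult mammalian hearts, the very setting in which fibroblasts are known to induce Acta2, and your count already leaves out vascular smooth muscle. Go ahead as planned, and report a clear increase over shams as fibroblast activation.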